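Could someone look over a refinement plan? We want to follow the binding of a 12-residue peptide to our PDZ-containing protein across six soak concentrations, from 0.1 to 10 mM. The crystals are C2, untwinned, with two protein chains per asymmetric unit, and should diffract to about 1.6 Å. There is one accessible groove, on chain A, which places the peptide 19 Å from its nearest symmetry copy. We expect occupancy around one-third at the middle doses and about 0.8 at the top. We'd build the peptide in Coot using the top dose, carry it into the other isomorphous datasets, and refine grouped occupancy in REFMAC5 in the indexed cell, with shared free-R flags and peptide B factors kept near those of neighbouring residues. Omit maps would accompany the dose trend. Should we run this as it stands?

Grouped occupancy refinement treats the crystal as a mixture of independently filled and empty sites, so the first concern is whether neighbouring peptides could exclude one another. A groove close to a C2 twofold axis could cap occupancy at one half or call for a lower-symmetry model. Here the nearest copy is 19 Å away, well beyond contact, so there is no reason to leave the indexed cell. With only one accessible groove and no twinning, there is also no ambiguity about which chain carries the peptide.

Occupancy and B factor can trade against each other, especially at low resolution. At 1.6 Å, one occupancy shared across the ordered peptide residues should be well determined, and keeping their B factors near those of the groove limits the exchange. That assumption may shift the absolute values, as may solvent in the unfilled sites, but consistent treatment should preserve the trend. PDZ ligands often have disordered N-terminal residues, which would be apparent during building and simply left out.

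Carrying a model into weaker datasets could introduce bias. However, a peptide at about 0.8 occupancy should give clear density for building, one-third occupancy is ordinarily detectable at this resolution, and the omit maps test each dose for support. Shared free-R flags keep cross-validation intact across the isomorphous series. The lowest doses may show no convincing peptide, which would be an informative part of the series.

Finally, lattice contacts and soaking kinetics can separate occupancy in a crystal from affinity in solution. That would matter for a solution dissociation constant, but the stated aim is to follow binding across the soaks.

The plan should be run as it stands. Confidence is high that it will support a dose trend, with the individual occupancies being estimates in the usual crystallographic sense.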